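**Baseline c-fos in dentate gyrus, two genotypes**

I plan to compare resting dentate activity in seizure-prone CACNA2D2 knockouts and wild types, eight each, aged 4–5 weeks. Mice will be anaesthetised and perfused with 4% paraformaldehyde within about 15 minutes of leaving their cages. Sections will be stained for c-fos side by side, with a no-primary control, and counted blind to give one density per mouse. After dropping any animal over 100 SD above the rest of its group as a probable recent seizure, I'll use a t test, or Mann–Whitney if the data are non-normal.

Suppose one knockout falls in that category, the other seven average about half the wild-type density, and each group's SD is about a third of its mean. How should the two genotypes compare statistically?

c-Fos protein takes roughly 30 minutes to rise appreciably and peaks at one to two hours, so perfusion within 15 minutes captures home-cage activity. Resting granule cells label sparsely, whereas a seizure can recruit much of the layer, making your extreme animal a poor measure of baseline.

Set the wild-type mean to 1. The groups are then 1.00 ± 0.33 (SD, n = 8) and 0.50 ± 0.17 (n = 7). The standard error of the difference is about 0.13, giving Welch's t of about 3.7 on 10–11 degrees of freedom and p of roughly 0.003.

Could dropping the high animal be hiding a significant increase in knockouts? At 100 SD above its group it would score about 17, lifting the knockout mean to 2.6. But it would also raise the SD to nearly 6, so a t test would give p of roughly 0.5. Those data would call for Mann–Whitney anyway, where that mouse is merely the highest rank. The ranks would still favour lower knockout values, although with weaker, possibly borderline significance. Keeping it therefore reveals no increase under either test.

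**The knockouts should have significantly lower resting c-fos density, about half that of wild types.** Report that comparison along with the exclusion rule and the excluded animal's value.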